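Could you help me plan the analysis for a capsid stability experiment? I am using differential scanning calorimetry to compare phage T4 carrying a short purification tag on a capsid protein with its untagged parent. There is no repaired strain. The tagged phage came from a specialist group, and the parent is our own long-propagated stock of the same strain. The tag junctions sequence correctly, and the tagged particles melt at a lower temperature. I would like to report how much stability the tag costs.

Start by establishing whether your parent matches the tagged phage. A calorimeter responds to the whole particle, so a substitution in another structural protein could shift every scan. Even viruses supplied as a pair by specialists can differ by a dozen or more protein-altering mutations. That number may not apply to T4, but your stocks have separate histories.

1. Sequence complete genomes from the two preparations you scanned, avoiding further propagation.
2. Use one reference to confirm the insertion and find substitutions, indels, large deletions and unexpected DNA. Record unresolved stretches.
3. Tabulate coding effects and frequencies, dividing supporting reads by total reads at each position. Intermediate frequencies suggest mixed particles.
4. Compare the preparations directly. If the tag is their only difference, assign the temperature shift to the insertion. You then need no repaired strain.
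5. Otherwise, derive tagged and untagged phage from one clone, resequence both and scan again.

In the meantime, report the shift between preparations, explaining that only the tag site was confirmed and other mutations have not been excluded.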